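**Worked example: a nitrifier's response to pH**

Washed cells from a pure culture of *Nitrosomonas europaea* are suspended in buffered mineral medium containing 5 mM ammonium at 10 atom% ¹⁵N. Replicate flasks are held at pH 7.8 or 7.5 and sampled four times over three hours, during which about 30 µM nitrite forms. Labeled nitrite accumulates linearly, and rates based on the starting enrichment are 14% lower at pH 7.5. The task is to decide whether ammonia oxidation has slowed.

Using the starting enrichment assumes that ammonium's ¹⁵N fraction, F, holds steady. That assumption can fail in natural communities, where regeneration feeds unlabeled nitrogen into a small ammonium pool. Treatments that differ in turnover can then appear to differ in oxidation.

These flasks, however, contain a pure culture with 5,000 µM ammonium. Even a generous release of 10 µM from the cells would lower F by only 0.2%, far too little to explain a 14% difference. Oxidation itself removes both isotopes nearly in proportion and consumes under 1% of the pool.

The standard calculation therefore applies. For each flask, fit excess ¹⁵N in nitrite plus nitrate against time, then calculate:

Ammonia oxidation rate = slope / initial excess ¹⁵N fraction of ammonium.

Compare the treatments using flasks as replicates, and give a confidence interval for the difference. If it excludes zero, conclude that the lower pH slowed oxidation by about 14% under these conditions. Neither repeated measurements of F nor a second tracer is needed.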